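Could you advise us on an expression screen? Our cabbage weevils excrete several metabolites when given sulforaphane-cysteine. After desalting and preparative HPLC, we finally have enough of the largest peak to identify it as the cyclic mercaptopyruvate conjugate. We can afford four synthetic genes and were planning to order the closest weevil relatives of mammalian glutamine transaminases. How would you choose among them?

Hold the order until you have run fresh, crude excreta by LC-MS. Your compound can form spontaneously during cleanup from a 4-amino precursor, so isolating it does not demonstrate transamination. Search at [M−H]− 295.025, ahead of your 296.009 peak on reversed phase. Then feed [¹³C₃,¹⁵N]cysteine-labeled conjugate. A precursor four daltons heavier has kept the nitrogen a transaminase would remove, making amino group oxidases better candidates. Keep your original choices if fresh samples and short incubations show no precursor and turnover needs a keto acid. Evidence comes from only one beetle species, so let your weevils decide.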